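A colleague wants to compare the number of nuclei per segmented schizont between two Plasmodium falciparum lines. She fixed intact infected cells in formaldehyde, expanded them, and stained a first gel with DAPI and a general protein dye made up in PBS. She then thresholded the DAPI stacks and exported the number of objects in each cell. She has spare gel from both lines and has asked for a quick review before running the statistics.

Hold the statistics, because thresholding DAPI alone can join neighbouring nuclei, and tighter packing could then pass for a lower count. Her counterstain offers little help, since in plain PBS it favours dense structures such as rhoptries and centriolar plaques.

She should block the spare pieces and stain them with DAPI and 10 µg/mL DyLight 488 NHS ester diluted in PBS containing 3% BSA. Albumin in the dye solution is the essential change, as it brings out the nuclear envelope along with the parasite and red cell membranes. Blocking does not substitute for it.

After 2.5 hours in the dark at room temperature, she should wash, re-expand and acquire Airyscan stacks with 0.2–0.3 µm steps. Calculating DAPI minus NHS then deepens the gaps between nuclei. She can build automatically thresholded surfaces on that result and review them for merges and splits before counting.

The benefit has not been quantified. She should stain sister pieces in each diluent first, confirming that BSA gives nuclear rims and that subtraction spares the interiors.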